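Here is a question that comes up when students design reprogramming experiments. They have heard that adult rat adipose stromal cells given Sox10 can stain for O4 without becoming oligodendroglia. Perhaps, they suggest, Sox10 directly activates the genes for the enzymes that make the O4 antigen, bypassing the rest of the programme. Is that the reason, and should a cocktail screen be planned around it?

Plan around the effect, certainly. Sox10 alone makes these cells divide and stain for O4 while they stay flat and unbranched. Direct activation of those enzyme genes is a possibility, but the staining does not demonstrate it, and your design need not depend on it. Whatever the route, an O4 score lets incomplete cocktails through. So give the cultures no less than three to four weeks on inducer, count small, branched cells carrying myelin-associated glycoprotein, and pursue the cocktails that stand well above both empty vector and Sox10 alone.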